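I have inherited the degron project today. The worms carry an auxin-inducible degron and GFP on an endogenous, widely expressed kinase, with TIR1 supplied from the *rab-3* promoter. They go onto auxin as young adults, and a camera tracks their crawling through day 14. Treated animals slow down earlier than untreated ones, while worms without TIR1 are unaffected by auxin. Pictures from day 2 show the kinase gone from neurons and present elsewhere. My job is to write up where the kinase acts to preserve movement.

The kinase can be degraded wherever TIR1 is made, so I need to know where that is throughout the recording. Transgenes using *rab-3* can switch on in the intestine around the fifth day of adulthood. The day 2 pictures are too early to catch that, and worms without TIR1 cannot show it. Support for this drift comes from a few reporter and RNAi lines, so our construct may behave differently.

The GFP tag gives me a direct test. I will compare kinase fluorescence with and without auxin on days 5, 10 and 14, looking especially at the posterior gut. Untagged worms of each age will give me the autofluorescence background.

I will also deplete the kinase using intestinal TIR1, confirm the loss, and track crawling. If those animals slow similarly, gut depletion could account for our result, although neurons might contribute too. If they move normally, the case for neurons improves.

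For now, my draft will say that the kinase is needed in TIR1-expressing cells, possibly including the aging intestine.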